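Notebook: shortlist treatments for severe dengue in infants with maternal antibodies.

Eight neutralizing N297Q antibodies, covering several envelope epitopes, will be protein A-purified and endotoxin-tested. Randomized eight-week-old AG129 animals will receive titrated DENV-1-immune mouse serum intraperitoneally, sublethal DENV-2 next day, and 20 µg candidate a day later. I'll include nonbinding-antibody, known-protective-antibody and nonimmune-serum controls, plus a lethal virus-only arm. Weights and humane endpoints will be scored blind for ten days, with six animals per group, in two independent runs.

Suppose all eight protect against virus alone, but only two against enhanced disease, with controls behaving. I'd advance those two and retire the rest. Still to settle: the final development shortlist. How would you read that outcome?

We need to understand why an antibody would beat virus alone yet fail against enhanced disease. The candidates are unlikely to be enhancing infection themselves, since N297Q largely removes Fc gamma receptor binding. Endotoxin testing and the controls cover contamination and nonspecific serum effects. Adult AG129 mice lack interferon receptors and are hardly infants, but that limitation doesn't obviously favor particular candidates.

Now let's draw the virion. In the virus-only arm, a candidate just has to neutralize. In the enhanced arm, it meets particles coated with serum antibodies whose intact Fc regions carry them into myeloid cells. Protection can then depend on displacing those antibodies as well as on neutralizing potency. Our two winners may simply be the most potent at 20 µg, but they may instead be the ones whose epitopes overlap the dominant enhancing antibodies in this particular serum.

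That makes the serum's source part of the selection. Ours comes from mice, while the infants carry maternal human IgG. Both species make cross-reactive fusion-loop antibodies, so some of the ranking may transfer. However, human responses typically include a substantial share of strongly enhancing antibodies against prM, which an envelope-directed competitor may leave in place, and they target the envelope in different proportions. A winner here could therefore fail against maternal antibodies, while a rejected candidate could do comparatively well. Our controls cannot reveal this, because every enhanced group receives the same mouse repertoire.

We should read the result as protection against mouse-serum enhancement, and make one change before retiring anything: retest all eight with pooled human DENV-1-immune IgG, ideally from maternal or cord blood, titrated to give comparable enhancement, and shortlist from that. We can't say the ranking will change, but we can be fairly sure the risk is too large to justify discarding six candidates now.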